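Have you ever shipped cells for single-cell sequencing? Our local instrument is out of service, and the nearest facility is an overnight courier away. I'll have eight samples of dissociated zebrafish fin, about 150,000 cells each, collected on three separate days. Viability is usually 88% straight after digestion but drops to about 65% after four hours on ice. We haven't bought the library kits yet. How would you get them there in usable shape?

I'd fix the cells on each collection day and ship them together, since they won't tolerate a night on ice. Parse Evercode suits zebrafish, whereas standard 10x Flex probes cover human and mouse.

1. Confirm kit support and minimum input with the facility. At 150,000 cells, consider low-input fixation.
2. Strain, count and fix immediately after digestion. Use low-bind tubes and a swinging-bucket rotor, and allow for losing half.
3. Freeze at minus 80 as the kit directs, spreading experimental groups across collection days.
4. Ship early in the week on enough dry ice for three days.

Pilot one spare sample first. If the facility only runs 10x, ask about methanol fixation for its 3′ assay, or test cryopreservation in serum with 10% DMSO, which may lose fragile cell types.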